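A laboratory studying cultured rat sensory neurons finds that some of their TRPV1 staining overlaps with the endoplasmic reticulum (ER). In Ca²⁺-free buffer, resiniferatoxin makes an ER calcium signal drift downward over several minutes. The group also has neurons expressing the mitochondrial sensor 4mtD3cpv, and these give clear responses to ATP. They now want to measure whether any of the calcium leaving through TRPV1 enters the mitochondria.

Begin with how the signal arises. ATP releases ER Ca²⁺ in a burst, which mitochondria readily take up. A slow leak competes with SERCA reuptake, so matrix Ca²⁺ may barely exceed its resting 0.1 µM. A sensor can therefore report ATP and miss the leak.

The signal follows sensor occupancy, Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺ and n is the Hill coefficient. For illustration, take n = 1 and a rise from 0.10 to 0.15 µM. Occupancy of 4mtD3cpv (Kd about 0.6 µM) increases by 0.06, whereas that of mito-R-GECO1 (reported Kd about 0.14 µM) increases by 0.10. Dynamic range then determines how visible that change is, and it also favors R-GECO1. Published constants vary, so these figures are approximate.

It follows that sensitivity matters more here than a ratio's resistance to artifacts.

1. Transfect with mito-R-GECO1 48 hours ahead.
2. Image through RFP filters every 5 seconds at room temperature, in Ca²⁺-free buffer with 1 mM EGTA.
3. Record a baseline, then apply resiniferatoxin for several minutes. Titrate against the ER sensor, expecting to need up to 10 µM. Do not preincubate, because the rise can become a fall by 30 minutes.
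4. Finish with 1 µM ionomycin to verify the sensor and stores.
5. Calculate (F − F₀)/F₀ per cell after subtracting background, with F₀ as baseline. Compare with time-matched vehicle and report the fraction responding.
6. On separate coverslips, test 100 µM ATP and pretreatment with 10 µM 5′-iodoresiniferatoxin, including the antagonist alone. Use knockdown to check specificity.
7. Measure matrix pH in parallel, since alkalinization can brighten R-GECO1.

This advice rests on one cell line and agonist, so compare both sensors in your neurons. Keep 4mtD3cpv for resting levels and larger transients, which can saturate a high-affinity probe.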